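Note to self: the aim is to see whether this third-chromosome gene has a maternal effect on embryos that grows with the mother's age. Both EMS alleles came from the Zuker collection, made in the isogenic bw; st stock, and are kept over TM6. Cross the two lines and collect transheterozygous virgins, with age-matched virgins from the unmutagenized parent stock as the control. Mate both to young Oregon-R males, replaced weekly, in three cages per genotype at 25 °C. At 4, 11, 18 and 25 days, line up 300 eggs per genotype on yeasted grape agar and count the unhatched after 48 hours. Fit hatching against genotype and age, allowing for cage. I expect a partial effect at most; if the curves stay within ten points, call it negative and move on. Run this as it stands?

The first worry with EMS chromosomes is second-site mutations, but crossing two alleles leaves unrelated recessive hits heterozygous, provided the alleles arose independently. The stopping rule also assumes that similar hatch rates mean similar embryos. An unhatched egg does not show when or why it failed, so mutant and parental mothers could reach nearly the same total through different defects. The stocks have been kept separately, and being unmutagenized does not guarantee that an inbred parent is healthy.

Nothing in the plan says whether that is a real problem here, and the answer comes from limited experimental evidence rather than from the flies' genotypes. The bw; st parent can lose roughly half its eggs even with wild-type fathers, apparently by arrest before the first division is complete. Mutant/TM6 mothers can hatch most of theirs. Against the parent alone, a partial effect could easily fall inside your ten points.

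So change the design before running it. Collect the TM6 sisters your cross already produces and age them alongside both groups, in three cages with 300 eggs per time point. Their hatching beside the parent's will show whether your stock has this defect. Since sisters alone could exaggerate the effect by masking shared recessives, also stage about 150 DAPI-stained embryos per genotype at 50 and 90 minutes, with and without first-cycle arrests. Credit the gene if the mutants still lag behind both controls, and judge the age trend against both.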